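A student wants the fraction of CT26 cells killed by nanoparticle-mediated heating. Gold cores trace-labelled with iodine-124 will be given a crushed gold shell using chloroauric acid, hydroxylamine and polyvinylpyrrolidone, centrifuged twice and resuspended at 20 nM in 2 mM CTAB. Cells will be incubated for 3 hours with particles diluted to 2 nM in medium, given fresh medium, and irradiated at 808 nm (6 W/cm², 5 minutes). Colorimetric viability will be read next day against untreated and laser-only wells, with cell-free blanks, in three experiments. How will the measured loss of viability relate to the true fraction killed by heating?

The obvious reading is that any viability lost relative to untreated and laser-only wells reflects killing by heated particles. Those controls cover normal growth and the laser itself, while the blanks correct for background absorbance.

However, the particles bring something else with them. They are resuspended in 2 mM CTAB after the centrifugations, so diluting them from 20 nM to 2 nM leaves about 200 μM CTAB in the medium. This cationic detergent disrupts membranes and is typically toxic to cultured cells at a few to a few tens of micromolar. Binding to serum proteins and gold will reduce the free concentration, but is unlikely to make that dose harmless. Three hours is ample for extensive damage, and changing the medium afterwards will not reverse it. The trace iodine-124 should contribute little by comparison.

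Neither control receives CTAB, so detergent killing will be credited to heating, and three experiments will simply reproduce the error. The student should exchange the particles into a biocompatible coating such as PEG-thiol, wash out the CTAB, and include wells given particles without irradiation. Once those wells remain healthy, the fraction killed by heating can be estimated as one minus the ratio of irradiated to unirradiated particle-treated viability, allowing for any laser-only effect.

As designed, the measured loss will overestimate killing by heat, probably greatly, because many or most cells will be dead or dying before the laser is switched on.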